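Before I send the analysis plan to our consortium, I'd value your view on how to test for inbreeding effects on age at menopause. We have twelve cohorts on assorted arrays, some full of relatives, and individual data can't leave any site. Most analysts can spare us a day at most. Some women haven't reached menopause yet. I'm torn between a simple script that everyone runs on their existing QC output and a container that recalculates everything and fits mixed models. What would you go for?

I would go for the simple script, with one addition: have it calculate inbreeding itself from each site's existing QC'd genotypes. Locally produced F values won't be comparable across arrays, while getting a container approved and running could take the analyst's whole day. PLINK 1.9 and R's survival package are enough.

Use directly genotyped autosomal SNPs with frequency above 5% and missingness below 3%, without LD pruning. Call runs of homozygosity of at least 1.5 Mb and 50 SNPs, allowing one heterozygote per window, and divide their total length by a common autosomal length to get F_ROH. Flag arrays with fewer than about 250,000 usable SNPs for a sensitivity analysis.

Make F_ROH the primary measure because the recessive variants responsible appear to be mostly rare. F from --het or --ibc also counts chance homozygosity at common SNPs, which tends to shrink effects, most severely in outbred cohorts. This may not hold for every trait or population, so have the script also fit F_ROH and Fhat3 from --ibc together to check which carries the effect.

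Fit a Cox model for natural menopause with age as the timescale, since dropping premenopausal women selects for early menopause. Censor them at last assessment, and censor others at surgery, cancer treatment or hormone use that obscures menopause. Adjust for birth cohort, centre and ten PCs, separately by ancestry and array. Handle relatives with robust standard errors clustered by family, or use an unrelated subset where families aren't defined. Have the same run add education and smoking in a second model, repeat without highly inbred women, and test height as a positive control, because reruns will be hard to get.

Sites should return coefficients, standard errors, event counts, F_ROH and Fhat3 distributions, proportional hazards checks and logs. Pool by inverse variance, report the hazard ratio per 0.0625 of F_ROH, and show random effects and leave-one-out results, as a few cohorts with related parents may supply most of the information.

Mixed models earn their trouble in isolates or deep pedigrees, where nearly everyone is related and clustering breaks down. Ask only those sites to fit a kinship model with coxme, and offer the container as an option. Before circulating the plan, pilot it at your most related and least resourced sites, with a strict phenotype template, since menopause coding is likely to cause the most trouble.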